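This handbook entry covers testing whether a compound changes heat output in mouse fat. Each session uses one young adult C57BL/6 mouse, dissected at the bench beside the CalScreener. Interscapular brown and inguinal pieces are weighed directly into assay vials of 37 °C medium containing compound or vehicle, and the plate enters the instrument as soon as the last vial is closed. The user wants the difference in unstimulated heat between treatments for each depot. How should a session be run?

Follow the standard assay as described. Basal heat falls in mouse brown and inguinal fat when explants spend six hours on ice, as happens during a long harvest. Brown fat then loses about half even in BIOPS buffer, while continuing to respond strongly to isoproterenol. In these sessions, tissue passes directly from the mouse into warm assay vials. There is no cold hold to cause that loss, so the baselines can be read at face value.

1. Fill the vials with high-glucose DMEM containing GlutaMAX, HEPES and 1% BSA at 37 °C, plus compound or vehicle. The medium supplies fuel and buffers the pH during recording.
2. Leave some vials without tissue. These blanks measure the background signal that will be subtracted.
3. Dissect both depots and trim away muscle and other adhering tissue, so that the heat comes from the fat of interest.
4. Cut pieces of about 4–22 mg from brown fat and 40–175 mg from inguinal fat. Inguinal pieces are larger because they produce less heat per gram.
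5. Weigh each piece into its vial, sharing each depot between compound and vehicle. The weights allow normalization, and the mouse serves as its own control.
6. Close the vials and load them together, so that both treatments experience the same run.
7. Equilibrate for 30 minutes and stabilize for 15 minutes, because inserting the plate disturbs the thermal signal.
8. Record heat flow, subtract the blanks and divide by mass. This puts pieces of different sizes on one scale.
9. Average replicate pieces for each treatment and depot, since the animal is the independent unit.

When the planned sessions are complete, report the paired difference between compound and vehicle in absolute heat per gram for each depot.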